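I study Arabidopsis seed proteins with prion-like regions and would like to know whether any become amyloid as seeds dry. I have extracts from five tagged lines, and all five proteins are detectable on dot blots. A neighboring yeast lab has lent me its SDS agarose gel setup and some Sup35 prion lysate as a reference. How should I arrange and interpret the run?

Give every extract two lanes. After adding SDS to 1%, leave half on the bench and put half in boiling water, both for roughly 7 minutes. A high-molecular-weight smear in either makes that protein an amyloid candidate. Your Sup35 reference should melt to monomer, but holding seed proteins to that standard could discard real positives. Unfamiliar amyloids may partly withstand boiling, or even need it to leave the well. This expectation comes from limited yeast evidence, so check your candidates independently for assemblies that bind thioflavin T.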